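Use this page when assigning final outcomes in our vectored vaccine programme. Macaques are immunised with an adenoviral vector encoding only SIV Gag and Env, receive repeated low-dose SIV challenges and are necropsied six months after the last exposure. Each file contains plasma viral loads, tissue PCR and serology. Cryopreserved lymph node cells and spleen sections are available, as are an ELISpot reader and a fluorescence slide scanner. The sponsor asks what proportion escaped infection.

1. Mark confirmed viraemia as overt infection, then keep investigating the remainder. Infection suppressed months ago may be invisible to PCR.
2. Choose Nef as the marker, because the vector cannot make it. Gag or Env responses could simply reflect vaccination.
3. Run IFN-γ ELISpot on every animal's node cells with overlapping Nef peptides, subtracting spots in medium-only wells. Responding cells may persist when no antigen remains.
4. Derive a spot threshold from vaccinated, unchallenged animals and pre-challenge cells, since flow cytometry cutoffs do not transfer.
5. Label spleen for Nef and score coded scans beside uninfected, vaccine-only and challenge-only sections, so that autofluorescence is not mistaken for protein.
6. Give aviraemic animals with repeatable Nef spots, labelling or trace viral nucleic acid their own category, probable controlled or cleared infection. Pooling them with either neighbouring group hides a distinct outcome.
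7. Enter "no evidence of infection" only when all challenge-specific tests are valid and negative and antibodies show no boost. Doubtful or unfinished negatives are indeterminate.

Tell the sponsor that error rates are unknown, and show the control results. These tests prove neither active replication nor complete exclusion of virus.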